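A flask of engineered malaria parasites can grow well while taking up nutrients poorly. In a line where withdrawing a drug depletes a transport protein, even the control kept on the drug can be impaired, possibly because expression is never fully restored. Withdrawal then changes little, and the protein seems unimportant.

Similarly, the compound CLR01 is often judged against its supposedly inactive relative, CLR03. For unknown reasons, higher doses of CLR03 reduce the viability of serum-free fibroblasts. Control wells lose signal, and real inhibition looks weak. In both cases, the reference has already moved in the direction expected of the treatment.

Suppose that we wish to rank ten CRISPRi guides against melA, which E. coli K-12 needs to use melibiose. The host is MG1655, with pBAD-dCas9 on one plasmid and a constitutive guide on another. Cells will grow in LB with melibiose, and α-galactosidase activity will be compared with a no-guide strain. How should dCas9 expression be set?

The reflex would be to give every culture 0.2% arabinose. The no-guide strain would then resemble the drug-fed parasites or the analogue wells: treated, yet presumed normal. That dose suppresses another carbon-utilization gene, gusA, probably through catabolite repression. If melA responds likewise, the range will shrink and good guides will be undervalued. Unlike the parasites' drug, however, the sugar may be dispensable.

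Begin without arabinose. For gusA, leak from pBAD on a single p15A plasmid in BL21(DE3) supports about 100-fold knockdown. Neither finding is assured with a different gene, strain and construct, so run a pilot. Assay the no-guide strain with and without melibiose to establish the range, and test a few likely strong guides with melibiose alone. If they bring activity near the uninduced level, screen all ten that way. Only if all are weak should you titrate arabinose from very low doses, accepting those that preserve control activity.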